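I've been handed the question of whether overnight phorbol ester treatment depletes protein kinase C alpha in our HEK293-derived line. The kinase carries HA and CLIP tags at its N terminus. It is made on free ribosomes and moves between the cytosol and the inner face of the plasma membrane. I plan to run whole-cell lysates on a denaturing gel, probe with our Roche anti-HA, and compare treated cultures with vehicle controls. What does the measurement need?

The routine is to take HA band intensity as the amount of protein, which goes wrong if the antibody overlooks one form. That happens with a signal-peptide-bearing M3 muscarinic receptor variant with extracellular HA and CLIP tags in HEK293-derived cells. On denaturing blots, Roche anti-HA misses its predominant, mature, N-glycosylated form and shows only a weaker, faster band. For a tag facing the outside of the cell or the secretory lumen, I would therefore compare anti-HA with a second antibody before quantifying.

My kinase shares the tags, the antibody and the cell background, but it stays on the cytosolic side even when it binds the membrane. It never enters the secretory pathway, so it has no equivalent mature form to be missed.

I'll load equal amounts of lysate from replicate cultures and keep the exposure in the linear range, as always. Then I'll subtract background, divide each HA signal by its lane's loading signal, and express treated values relative to vehicle. I'm going ahead with anti-HA alone.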